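A cell biologist would naturally assume that a well with no visible organoid held no progenitor. But some single mammary cells make clones too small to see, and replating the apparently empty wells reveals them. Scoring by a typical size turns a difference in size into a false difference in number.

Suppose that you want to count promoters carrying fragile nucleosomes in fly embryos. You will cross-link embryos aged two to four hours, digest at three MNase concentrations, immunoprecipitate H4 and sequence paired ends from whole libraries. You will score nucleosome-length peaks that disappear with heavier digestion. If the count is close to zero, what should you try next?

Notice that a candidate must reach a certain size to be counted. Wherever real cases can fall short, the tally is low and the survivors look misleadingly uniform.

| Organoid assay | Chromatin assay |
|---|---|
| Visible structure | Fragment of 140–200 bp |
| Small clone | Fragile nucleosome, cut internally |
| Apparently empty well | Apparently depleted promoter |
| Replating | Examining short fragments |

A low count therefore need not mean that these particles are rare. The match has a limit: each well is tested alone, whereas short fragments share a library with far more numerous intact ones. An all-size profile still hides them.

Fragile nucleosomes are already sub-nucleosomal in the lightest digest, so search there, using only fragments under about 140 bp. Express their coverage per million fragments of that size class, and do this separately for each digest. Look for peaks within 200 bp upstream of transcription start sites, inside the usual trough. Count a promoter only when its peak weakens sharply with increasing MNase.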